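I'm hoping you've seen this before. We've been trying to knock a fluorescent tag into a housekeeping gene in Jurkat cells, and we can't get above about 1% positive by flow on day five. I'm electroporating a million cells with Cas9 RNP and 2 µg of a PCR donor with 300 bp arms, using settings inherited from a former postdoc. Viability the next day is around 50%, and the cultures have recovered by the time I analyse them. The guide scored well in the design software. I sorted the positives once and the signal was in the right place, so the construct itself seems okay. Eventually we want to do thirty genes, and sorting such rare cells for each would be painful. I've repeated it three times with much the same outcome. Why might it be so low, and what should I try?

My best bet is poor cutting, from either inefficient delivery or a weak guide, since neither has been measured and design scores are unreliable. Electroporate RNP alone, sequence the locus after three days, and estimate indels with ICE or TIDE. Include a validated guide, such as one against B2M.

If both cut poorly, fix delivery. Try the manufacturer's Jurkat settings (SE solution and CL-120 on a Lonza 4D), with about 50 pmol Cas9, twice that of guide, and log-phase cells. If only yours fails, test two or three others, ideally cutting within 10 bp of the insertion site.

If indels exceed about 70%, repair is the limit. Check that the donor disrupts the guide site, or Cas9 will recut your knock-ins. Then try a DNA-PK inhibitor, such as 0.5 to 1 µM AZD7648, for 24 hours. This often helps severalfold, but can promote large deletions, so genotype the lines you keep.

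Donor toxicity may also contribute, given 50% viability. Compare 0.5, 1 and 2 µg of clean, concentrated product. Your 300 bp arms should be adequate.

For thirty genes, I would build in a 2A-linked puromycin or blasticidin marker, in frame and without its own promoter. For reasonably expressed genes, even 1% then gives you an enriched pool without sorting.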